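Dear student,

Why might an assay falter with plenty of material present? In vaccine antibody tests, the preservative thimerosal rides along to the detection plate and reduces the signal, possibly by injuring the antibody or coating antigen.

In plasma digestion, small dissolved substances, perhaps salts, restrain a protease, so that abundant protein is poorly cut until the plasma has been dialysed. Both reactions respond to everything delivered, including what nobody meant to measure.

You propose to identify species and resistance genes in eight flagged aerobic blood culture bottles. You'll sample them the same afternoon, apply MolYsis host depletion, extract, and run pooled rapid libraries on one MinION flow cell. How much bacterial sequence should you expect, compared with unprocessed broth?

Your detector also receives whatever survives preparation, and such passengers tend to lower output. The pores replace the plate and protease, while depletion contaminants probably replace the preservative and solutes. Expect at best a modest rise, and possibly rapid pore death and missed genes in all eight samples. Some laboratories succeed, so failure isn't certain.

The best case is only about 1.6-fold, because just 30–40% of the sequence is human to begin with. And although dialysis fixes plasma, don't count on beads fixing MolYsis extracts. Please extract 1–1.5 mL of unprocessed broth with an inhibitor-removal kit. Bead-clean at 1.8× when A260/230 is below 2.2, confirm purity before pooling, and delete the human reads computationally.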